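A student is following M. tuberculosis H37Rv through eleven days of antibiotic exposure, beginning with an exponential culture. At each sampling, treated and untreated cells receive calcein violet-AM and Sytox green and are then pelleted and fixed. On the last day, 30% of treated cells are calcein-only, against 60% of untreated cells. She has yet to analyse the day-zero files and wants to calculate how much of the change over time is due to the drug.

**What starting value should she expect, and how should she obtain it?**

She should expect about 90–95% calcein-only and 0–5% Sytox-only, since little is lost during loading or fixation. She should set calcein positivity from unstained cells and fit the Sytox border around the complete live cluster in the stained day-zero control. Borders based solely on unstained cells can exclude healthy bacteria. The expected range reflects one laboratory's experience, so her own files must confirm it.

**How large is the drug's contribution?**

Treating 60% as the assay's ceiling would hide a decline of some 30 points in the control, which occurs as ageing cells become double-positive. Comparing treated cells only with day zero would credit that decline to the drug. After checking her gates, she should use controls of the same age: relative reduction = 1 − treated/untreated = 1 − 30/60, or 50%.

**Does that mean the drug killed half the cells?**

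No, she needs colony counts to measure killing. With rifampin, for example, most cells can remain calcein-positive while the number able to regrow falls by orders of magnitude.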